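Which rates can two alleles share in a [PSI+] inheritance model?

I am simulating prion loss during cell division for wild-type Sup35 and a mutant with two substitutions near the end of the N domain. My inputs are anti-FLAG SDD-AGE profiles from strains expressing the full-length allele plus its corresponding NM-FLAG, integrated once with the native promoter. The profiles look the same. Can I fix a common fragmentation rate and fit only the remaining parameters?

The usual move is to give matching profiles a shared rate, but yours describe cells containing an extra prion-domain fragment. Tagged NM can remove a real size difference despite single-copy expression, a native promoter and the corresponding mutation. Your fit could then blame another parameter for a fragmentation defect.

Get these inputs before constraining the model.

1. Most importantly, obtain SDD-AGE profiles from both alleles without NM-FLAG, at equal Sup35 abundance. Fit to these.

2. Where an experiment requires FLAG, place it between M and C in a full-length copy of the appropriate allele.

3. Electrophorese that pair alongside the untagged pair. Admit its data only if the sign and approximate magnitude of the difference agree.

4. Determine the soluble fraction as s = signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C / signal after 100°C. If your model includes chaperone binding, use the validated tag and compute co-captured chaperone / [captured Sup35 × (1 − s)].

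5. Test similar-looking profiles kinetically. Give tracer-free cells 3 mM guanidine hydrochloride for about 12 hours, depleting seeds without curing the cells. Remove the drug and follow seed numbers over time. Delayed recovery, larger aggregates and higher s support a lower fragmentation rate, as long as conversion is unchanged. Steady-state seed numbers may conceal the defect, whereas a partly disabled Hsp104 can exaggerate it.

If new strains are out of reach, leave the mutant's fragmentation rate open, show how predictions depend on it, and describe the profiles as indistinguishable in the presence of NM-FLAG.

Do not build in a defect on suspicion, either. Masking has been demonstrated for just one deletion in a single strong [PSI+] background, and small changes in repeat number can behave alike with or without the fragment. A shared rate may prove reasonable once you have the tracer-free data.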